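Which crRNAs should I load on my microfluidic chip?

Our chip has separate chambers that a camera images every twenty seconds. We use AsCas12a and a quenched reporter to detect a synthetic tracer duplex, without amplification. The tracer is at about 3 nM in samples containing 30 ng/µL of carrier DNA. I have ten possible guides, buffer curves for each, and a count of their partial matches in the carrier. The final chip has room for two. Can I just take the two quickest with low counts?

That shortlist could give you two guides that look excellent in buffer and lag badly in your samples. Cas12a pauses wherever carrier DNA offers a PAM beside a seed match. Your counts estimate how many such decoys exist, but omit how long each holds the enzyme. Guides with equal counts can suffer severalfold different slowdowns, and running them in small chambers does not remove that competition.

Go back to all ten and look at their seeds.

1. Write out the eight spacer bases nearest the PAM, as they read in the guide RNA. Whole-spacer GC content hides what you need.
2. Work out the fractions of purines (A plus G), GC and uracil.
3. Put seeds with about five or more purines first, and order those by lowest GC. These tend to be slowed least.
4. Move pyrimidine-rich seeds to the bottom, especially those heavy in uracil. Low GC should come mostly from adenine.
5. Now consult your counts, mainly to spot seeds that match abundant repeats beside a PAM.

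Then test the leading four or so on the chip. Give each guide three chambers with tracer alone and three with tracer plus carrier at 30 ng/µL, along with tracer-free controls for both conditions. Subtract the matching control and find when each curve reaches half its plateau. The ratio r = (half-time with carrier) / (half-time without carrier) tells you how well a guide tolerates background. Since you want speed, load the two with the shortest half-times with carrier, even if others have a better r.

Do not skip the chip test. The composition rules rest on limited evidence from AsCas12a with nanomolar target in synthetic random DNA, and some purine-rich seeds are still slowed considerably. Your carrier may also have a biased composition that changes the order.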